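## Constitutive autophagy can give a weak Pho8Δ60 signal

In fed, dividing budding yeast, a mutant with constitutive autophagy can show only slightly more Pho8Δ60 activity than wild type. Arresting the cells with hydroxyurea (HU) turns that slight signal into a strong one, while wild type stays at baseline. Testing only log-phase cultures could therefore lead you to dismiss an active mutant.

The likely explanation is that growth dilutes the activated enzyme. However, HU stress might itself raise autophagy in a sensitized mutant, so do not read the signal as the flux in untreated cells.

## Compare strains after hydroxyurea arrest

1. Grow mutant and wild type to log phase with the same medium and construct type, either plasmid or integrated. Synthetic medium is workable, though not shown to be better than YPD.
2. Dilute to OD600 0.3 and split each culture into three.
3. Add fresh 2 M HU to the first portion to give 200 mM.
4. Keep the second growing untreated. Starve the third of nitrogen as a positive control.
5. Measure activity at four hours, recording OD to follow growth. Eight hours of HU gives a larger signal, but continued TORC1 activity is established only at four. You can verify it by blotting for Sch9 phosphorylated at Thr737, alongside starved cells.

## Interpret the response

If only the mutant rises, confirm bulk autophagy with deletion strains: the signal should need Atg17 but not Atg19. It may also need Atg11. Claim induction without HU only if untreated mutant cells exceed wild type in activity or in autophagic bodies (electron microscopy of pep4Δ strains). Neither test shows why HU raises the signal.

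If wild type also rises, the comparison is confounded. If neither rises, although HU slows growth and starvation works, report no detectable induction under these conditions.

## How far this applies

The HU effect is known for one hyperactive allele, plasmid-borne Atg13-44A, apparently in synthetic medium. This allele also produces some autophagic bodies without HU. Extension to other mutants or means of arrest is not established.

The integrated allele shows no visible increase in YPD, and it is not established that HU reveals one. Faster division may hide the signal, or the different medium or gene dosage may really lower autophagy.

## When to skip the arrest

Use the standard assay for nitrogen-starved cells, which barely divide and reveal both hyperactive and defective alleles. Also skip HU if you only need to show induction and your growing mutant already reproducibly exceeds its matched wild type. If the difference in fed cells is marginal or absent, run the four-hour HU comparison before dismissing the mutant.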